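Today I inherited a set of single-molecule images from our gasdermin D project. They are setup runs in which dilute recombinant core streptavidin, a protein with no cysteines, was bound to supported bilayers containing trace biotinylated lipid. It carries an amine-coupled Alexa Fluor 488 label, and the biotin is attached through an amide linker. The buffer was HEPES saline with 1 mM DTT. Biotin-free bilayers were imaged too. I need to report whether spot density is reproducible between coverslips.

The DTT would matter if these were the gasdermin runs. Around 2 nM, that protein can lose much of its stable membrane binding in 1 mM reductant, possibly through effects on cysteine acylation or transient thiol interactions. Results vary from lab to lab, so those runs will deserve a density check with and without it.

These spots are streptavidin, though. It has no cysteines to acylate or reduce, and it binds noncovalently to a biotin whose linker DTT does not cleave. I can analyze the images as they are, with no buffer exchange or acylation assay.

I will flatten the illumination, mask bilayer defects and apply one detection threshold to the first frame of every field. Then I will divide counts by usable area and subtract the density on biotin-free membranes. After averaging fields within each coverslip, I will calculate the standard deviation across coverslips and divide it by their mean. I will report that coefficient of variation alongside the total counts, so that the group can distinguish preparation differences from counting noise.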